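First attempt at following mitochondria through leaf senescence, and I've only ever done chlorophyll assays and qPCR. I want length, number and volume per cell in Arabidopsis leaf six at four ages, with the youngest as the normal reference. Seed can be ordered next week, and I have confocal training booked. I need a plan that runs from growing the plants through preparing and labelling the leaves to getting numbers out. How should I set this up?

Use a mitochondrial GFP line, since dye uptake changes with senescence and MitoTracker Red can exaggerate length, skewing your normal reference.

1. Order mt-gk (Col-0) from NASC or ABRC. Grow at 22°C in 16-hour days, sowing weekly so all ages are imaged together.
2. Tag leaf six at emergence. Sample six plants per age, from just fully expanded to half yellow. Match light exposure beforehand, as a few hours of high light can elongate epidermal mitochondria.
3. Cut midblade pieces, syringe-infiltrate with water, mount with spacers and image immediately.
4. Use a 63× water objective, 488 nm excitation, 500 to 540 nm detection and 0.4 µm steps. Capture five whole epidermal cells per leaf, scanning fast.
5. Outline cells in Fiji, measure with Mitochondria Analyzer in 3D, and average per plant. Treat volumes as comparative because blur inflates them.

Measure chlorophyll and SAG12 to confirm staging, and bring a yellowing leaf to training to check autofluorescence.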